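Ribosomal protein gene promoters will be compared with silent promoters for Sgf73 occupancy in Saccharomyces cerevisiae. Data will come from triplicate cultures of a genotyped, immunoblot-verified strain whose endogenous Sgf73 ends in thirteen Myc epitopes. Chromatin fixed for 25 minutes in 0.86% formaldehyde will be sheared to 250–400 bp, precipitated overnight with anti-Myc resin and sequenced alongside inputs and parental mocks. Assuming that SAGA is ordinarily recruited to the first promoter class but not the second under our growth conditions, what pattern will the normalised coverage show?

Formaldehyde links SAGA, including its Sgf73 subunit, to nearby chromatin, so anti-Myc resin enriches DNA from sites where the complex resides. Fragments of 250–400 bp spread each site's signal over several hundred bases. Highly transcribed loci can precipitate nonspecifically, but that signal tends to cover gene bodies, and peak position and the parental mocks will help to distinguish it.

Input-normalised coverage should therefore show broad, probably modest peaks upstream of ribosomal protein gene start sites, reproducible across the three cultures and exceeding the mocks. Silent promoters should remain near background. This difference will be read as preferential Sgf73 occupancy at ribosomal protein promoters.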